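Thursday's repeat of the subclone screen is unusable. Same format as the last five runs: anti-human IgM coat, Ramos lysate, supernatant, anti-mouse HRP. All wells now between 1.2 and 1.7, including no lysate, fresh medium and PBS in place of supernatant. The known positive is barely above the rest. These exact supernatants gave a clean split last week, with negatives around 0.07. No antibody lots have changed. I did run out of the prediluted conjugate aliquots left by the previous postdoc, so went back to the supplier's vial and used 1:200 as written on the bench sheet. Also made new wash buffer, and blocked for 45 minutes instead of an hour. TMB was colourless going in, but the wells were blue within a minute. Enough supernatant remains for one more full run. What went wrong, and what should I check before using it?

The conjugate was almost certainly too concentrated. The 1:200 on the bench sheet probably applied to the prediluted aliquots, whereas supplier stock typically needs something like 1:5,000 to 1:20,000. That would explain the rapid colour even without lysate or supernatant. The wash buffer is a distant second, and 45 minutes of blocking is fine.

Keep the test supernatants at 4°C and run a few strips first. Try the stock at 1:200, 1:2,000, 1:5,000, 1:10,000, 1:20,000 and 1:40,000, each with known positive, medium and no-lysate wells. If your positive is scarce, use diluted immune mouse serum or a commercial mouse anti-human IgM. Duplicate the strips, washing one set with Thursday's buffer and the other with fresh PBS containing 0.05% Tween 20.

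If background falls with dilution in both sets, it was the conjugate. If it stays high only with Thursday's buffer, discard that batch. Should both stay high, test fresh blocker and check that the vial is the same cross-adsorbed product used for the aliquots.

Commit the supernatants once negatives are back near 0.07 and the positive develops over the usual time. Diluting them 1:2, if the positive tolerates it, would leave you a reserve, and refeeding the subclones now will give you more in a few days. Finally, rewrite the bench sheet to give the dilution from supplier stock.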